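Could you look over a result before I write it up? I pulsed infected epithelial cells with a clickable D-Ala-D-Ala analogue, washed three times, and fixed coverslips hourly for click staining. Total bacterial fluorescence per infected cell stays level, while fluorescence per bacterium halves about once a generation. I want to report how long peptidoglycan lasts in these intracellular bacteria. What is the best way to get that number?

You need another chase first. Probe retained after washing can keep entering the wall as old label leaves. Rapid turnover then gives the same flat total and dilution by growth as a stable wall. Excess unlabeled D-Ala-D-Ala may barely reduce this relabeling.

Find a fast, reversible inhibitor that prevents labeling when added with the probe. MP265 at 125 µM works in *Chlamydia*, although species with MreB-independent septal synthesis may need something else.

Pulse, wash, and chase in inhibitor, vehicle, or excess dipeptide. Fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly. In spare wells, remove the inhibitor after an hour and fix after 30 and 60 minutes in probe-free medium. Returning fluorescence reveals a reservoir.

Fit background-subtracted total fluorescence per infected cell under the block to L(t) = A·exp(−kt) + C. Report ln(2)/k as the half-life during synthesis arrest, since the drug might alter degradation. Exclude lysis and cell loss by counterstain and viability assay, and repeat with a second inhibitor. Call the wall stable only if label survives a verified block.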